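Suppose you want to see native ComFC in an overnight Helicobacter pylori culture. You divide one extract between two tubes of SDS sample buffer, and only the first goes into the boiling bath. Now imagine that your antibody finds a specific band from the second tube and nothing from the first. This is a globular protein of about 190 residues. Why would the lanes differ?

Boiling really does erase this protein's signal with at least one antibody, and nobody knows why. Perhaps ComFC aggregates, or perhaps heat destroys a folded epitope. Neither idea has been tested, and your two lanes cannot distinguish them. Notice that being small and globular gave no protection. So with other antibodies or membrane-associated proteins, put heated and unheated aliquots on your first blot, alongside a deletion control. For native H. pylori ComFC, keep the extract cold with protease inhibitors, skip the bath, and load promptly.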